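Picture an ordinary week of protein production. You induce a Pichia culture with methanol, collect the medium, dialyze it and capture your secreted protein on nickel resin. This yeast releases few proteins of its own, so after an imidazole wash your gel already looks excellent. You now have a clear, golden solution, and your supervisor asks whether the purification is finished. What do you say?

You say that a protein stain reports on proteins, and something else is making that tube golden. These cultures produce a pigment that rides along on your product. You will be tempted to add salt, but it holds on even in one molar sodium chloride.

So keep the protein on the resin and, after the imidazole wash, run through twenty column volumes of buffer containing one percent LDAO, lauryldimethylamine N-oxide. Follow with thirty volumes without detergent, and then elute. Write down that name, because the choice of detergent decides the outcome. Triton X-100 does nothing, and Empigen, though zwitterionic like LDAO, does only a little.

How will you know it worked? Purify a small portion each way and take spectra at matching concentrations. The treated sample should sit at baseline from 350 to 500 nanometers. Nanobodies can come through with essentially no loss, but other families are untested, so look for protein in the wash and compare activities. If your protein cannot tolerate LDAO, try hydrophobic interaction chromatography.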